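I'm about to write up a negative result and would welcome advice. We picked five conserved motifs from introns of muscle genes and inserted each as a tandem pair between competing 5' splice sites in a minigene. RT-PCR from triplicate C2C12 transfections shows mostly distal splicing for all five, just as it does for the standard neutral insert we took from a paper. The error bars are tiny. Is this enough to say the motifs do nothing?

No, their activity is still unresolved. An insert selected to avoid exonic enhancers and silencers can harbor an intronic element that represses the intron-proximal site. All six constructs may be repressing it equally, and small error bars would not reveal that.

Start by scanning the standard insert and its junctions against whole families of conserved intronic motifs, as well as the exonic lists. Then build six to nine unrelated controls of matching length, scan them likewise, and transfect each three times. This panel matters most, since a clean scan can miss an active sequence.

Express every lane as distal / (distal + proximal). Move a control out of the baseline only when it has both a motif and the predicted shift, say that you did, and show any other outliers. Compare your motifs with the average of the rest by t test at p below 0.01, judging size against the differences among controls. Repeat against the most suppressive one left.

Effects depend on context, so only this measurement will tell you whether the standard insert is biased in your C2C12 reporter.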